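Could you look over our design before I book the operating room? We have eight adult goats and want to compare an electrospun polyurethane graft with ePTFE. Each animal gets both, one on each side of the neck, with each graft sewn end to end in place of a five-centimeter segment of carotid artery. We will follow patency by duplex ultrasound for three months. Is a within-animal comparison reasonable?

Rejecting this design because it uses both sides of a goat's neck would sacrifice pairing needlessly. Brain edema is a concern when two grafts empty into the jugulars and narrow both veins, although reports of that are mixed. Yours run from artery to artery, leaving no venous anastomosis to narrow.

Keep both grafts in each goat, and check that the operative protocol leaves the jugulars intact. Randomly assign polyurethane to the left in four animals and the right in four. Scan as scheduled, count every implant, and analyze patency as paired data.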